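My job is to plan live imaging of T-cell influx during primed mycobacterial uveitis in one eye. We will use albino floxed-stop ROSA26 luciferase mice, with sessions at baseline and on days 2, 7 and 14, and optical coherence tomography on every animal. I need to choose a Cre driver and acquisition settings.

Failed inductions won't mislead me, because tomography will identify them.

My instinct is to pick the driver by cell type, although I'll be looking at one small organ in a whole reporter animal. That instinct fails when the labelled cells can't be seen against their surroundings. It fails for neutrophils in this very model: S100A8-Cre gives unreliable live contrast, perhaps because of skin glow, so LysM-Cre is used instead.

Does my matching driver have that defect? I'm after T cells, and Lck-Cre is known to track them in living mice with this disease, peaking around day 7. The obvious line already meets the contrast requirement, so I have no reason to seek a broader one.

I'll order Lck-Cre and follow the ordinary routine: dilate, shield ears and snout, wait ten minutes after luciferin, and average three or four five-minute exposures. Each session's score will be the difference between eyes divided by head-fur flux.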